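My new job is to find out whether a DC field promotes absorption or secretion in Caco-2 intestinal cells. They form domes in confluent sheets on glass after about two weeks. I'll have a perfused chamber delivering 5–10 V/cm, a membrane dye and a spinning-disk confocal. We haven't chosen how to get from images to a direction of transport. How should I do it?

Dome volume is the natural readout, but each dome is sealed at its edge by cells that will feel the stimulus too. If a treatment makes the seal of a container move, losing contents needn't say anything about the direction of pumping.

Here the seal is the surrounding sheet, and fields make many epithelia migrate. In kidney monolayers this flips the result: domes deflate, probably from rim failure, but inflate when partial PI3K inhibition stops the migration. Field-driven flow there seems to enter the lumen irrespective of polarity. If Caco-2 behaves similarly, I could report secretion when the field really promotes absorption. That's only a suspicion for these cells, so I'll first film flat sheets at 7.5 V/cm.

If they stay put, around domes as well, I can use volume. If they travel, I need to stop them, since tracking alone won't recover the transport. I'll titrate LY294002 toward zero velocity along the field. The kidney dose of about 25 µM is just a starting guess, and twice that reverses those cells. Provided that some dose works, I'll preincubate for an hour, keep it in the perfusate, and run field and sham with and without it.

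I'll then plot volume change against local speed, where deflation should give way to inflation as movement falls if my suspicion is right. The direction I report will come only from domes in verified stationary regions, compared with drug-treated shams.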